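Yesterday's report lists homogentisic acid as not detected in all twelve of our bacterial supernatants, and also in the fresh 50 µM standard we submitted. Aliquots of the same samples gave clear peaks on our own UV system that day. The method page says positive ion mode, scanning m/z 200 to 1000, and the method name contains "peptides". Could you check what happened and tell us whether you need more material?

From the settings you quote, your samples appear to have been run on a peptide method that could not detect homogentisic acid. Its mass is 168 Da, so the protonated ion at m/z 169 and even the sodium adduct at 191 fall below a scan starting at 200. It also ionises much better in negative mode, at m/z 167.03. The missed 50 µM standard and your UV peaks both fit that explanation, so please treat all twelve results as invalid. They say nothing about whether the compound is present.

I can't confirm from the report details alone which method was actually run, so the raw file header needs checking. If it matches, reprocessing won't help, because those ions were never recorded.

The rerun should use negative electrospray over about m/z 50 to 300, or the 167 to 123 transition on a triple quadrupole. I'd use an aqueous-compatible C18 column with 0.1% formic acid, starting at about 2% organic. Any trap column should be bypassed and the divert window checked, since this compound elutes early and can be lost to waste. The standard should go first, followed by a spiked supernatant, before the twelve samples are committed. If only the spike fails, salts are probably suppressing the signal, and a tenfold dilution is the first fix.

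Yes, please send fresh aliquots if you have them, because homogentisic acid oxidises on standing and yesterday's vials may now read low. About 100 to 200 µL of each is plenty, cell-free, acidified to about pH 3 with formic acid, and sent frozen and protected from light. Include fresh standard, some uninoculated medium, and your UV conditions and estimated concentrations.

If nothing else remains, the original vials may still confirm identity, though I wouldn't trust them for quantities. Keep your UV data, which can supply those if properly calibrated, and ask for a corrected report and a repeat at no charge.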